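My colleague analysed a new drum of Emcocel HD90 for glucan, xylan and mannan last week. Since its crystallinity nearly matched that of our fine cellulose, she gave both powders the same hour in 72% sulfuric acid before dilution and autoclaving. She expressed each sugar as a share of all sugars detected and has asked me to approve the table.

I would hold the table. This coarse, agglomerated grade can remain partly unhydrolysed despite similar crystallinity, and normalising conceals the missing glucose. She should ball-mill and dry it, then swell portions for one and four hours at room temperature before finishing as usual. If glucose rises while xylose and mannose hold steady, the hour was too short. That check matters because four hours has only thin support. She should report recovery-corrected anhydro sugars against weighed dry mass and state any deficit, which may still be 6–7%.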